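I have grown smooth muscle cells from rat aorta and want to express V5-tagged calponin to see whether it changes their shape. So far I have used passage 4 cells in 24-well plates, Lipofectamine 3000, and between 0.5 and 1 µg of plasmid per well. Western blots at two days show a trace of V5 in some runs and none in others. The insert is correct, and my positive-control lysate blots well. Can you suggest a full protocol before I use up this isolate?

Your cells may be taking up plasmid and then suppressing it. DNA in the cytosol can activate cGAS–STING, followed by TBK1 and IKKε, and the ensuing interferon response is a likely limit on expression in primary vascular cells. That would explain why large DNA doses have not helped. Use less DNA and block those kinases for the first day.

1. Plate 15,000 cells/cm², or nearly 30,000 per well, the day before. Use complete growth medium throughout.
2. Because this is a new isolate, pair 100 ng and 200 ng of DNA with each of 0, 2 and 5 µM MRT67307. Keep the solvent concentration equal.
3. For a 100 ng well, start with the DNA and 0.2 µL P3000 in 50 µL Opti-MEM. Mix this with 0.75 µL Lipofectamine 3000 in a second 50 µL, and let it stand for 10 minutes. Double the P3000 for 200 ng.
4. Add the inhibitor to the cultures, followed immediately by the complexes.
5. Leave the complexes on overnight, which smooth muscle cells tolerate better than endothelial cells do. **Keep the inhibitor present until about 24 hours, replacing it at any earlier medium change.** A pretreatment or brief pulse should not be relied on.
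6. Wash at that point and give the cells a day in inhibitor-free medium. Expression persists through this interval.
7. At about 48 hours, blot for V5 against the zero-inhibitor wells. Stain parallel wells to count positive cells, because a stronger band does not reveal how many were transfected.
8. Adopt the lowest doses that give adequate protein in healthy cultures. BX795 at 2–5 µM is an alternative inhibitor for smooth muscle.

The four- to fivefold gain typical of human aortic endothelium may not apply to rat muscle cells, and viability and signaling recovery are not well established. Before interpreting shape, check cell survival, calponin localization on actin fibers, and the response to a familiar agonist. Your empty-vector wells need the same DNA dose and inhibitor schedule.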